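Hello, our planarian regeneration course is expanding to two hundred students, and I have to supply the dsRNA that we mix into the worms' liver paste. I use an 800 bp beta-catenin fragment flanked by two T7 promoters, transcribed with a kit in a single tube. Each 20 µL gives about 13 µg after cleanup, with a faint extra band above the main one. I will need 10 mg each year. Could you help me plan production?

Rebuild the template before buying more kits. Your promoters face inward, where their polymerases probably hinder each other. Turning them outward into separate target copies should raise the yield severalfold.

1. Place two T7 promoters back to back, about 225 bp apart, with a copy of your fragment downstream of each. Keep sense on the top strand in both copies, and verify both after cloning.
2. Follow each copy with three terminators oriented to stop its transcript, and linearize in the backbone.
3. Incubate 250 fmol per 20 µL at 37°C for two hours.
4. Digest with DNase and RNase T1, then purify. Your upper band may be a multimer, and terminators reduce such products provided their tails are trimmed.
5. Calculate micrograms as A260 × 46.5 × dilution factor × volume (mL), and correct for the full-length fraction on a native gel.

Few targets and conditions support the expected gain, so run your old template alongside. Divide 10 mg by the new full-length yield per millilitre to set your reaction volume.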